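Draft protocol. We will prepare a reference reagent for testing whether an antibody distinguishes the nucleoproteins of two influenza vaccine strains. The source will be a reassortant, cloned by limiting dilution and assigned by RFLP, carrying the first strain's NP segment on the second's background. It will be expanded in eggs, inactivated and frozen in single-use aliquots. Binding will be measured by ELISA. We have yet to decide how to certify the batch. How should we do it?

Comments. Damage from repeated thawing is the usual concern with a standard, but single-use aliquots remove it.

The weaker point is that the material's identity comes from a spot check on a culture presumed to have one ancestor. Dilution sometimes lets several founders through, and a spot check can miss both their descendants and any changes outside the sites tested. A standard then passes its mistaken label to every measurement made against it.

Here, some of the second strain's NP could remain in the batch. An antibody specific for that protein would bind, and be wrongly rejected as cross-reactive. A substitution in the intended NP could instead weaken binding and make an antibody look more selective than it is.

Reassortants cloned and typed this way can contain both parental versions of a segment in amounts that routine sequencing reveals, probably because of multiple founders and overlooked bands. They also often differ from the parental sequences. Whether either affects this ELISA has to be tested:

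1. Sequence every segment from the source and the final harvest, before inactivation, alongside both parental stocks.
2. Examine raw reads for both alleles at several sites, and list amino acid differences.
3. Measure the detection limit with known parental mixtures. Sanger sequencing generally misses minorities below about 15–25%.
4. Plaque-purify the source, then genotype several subclones and test their binding.
5. Certify the batch only if it matches those verified clones. Otherwise, remake it from one of them.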